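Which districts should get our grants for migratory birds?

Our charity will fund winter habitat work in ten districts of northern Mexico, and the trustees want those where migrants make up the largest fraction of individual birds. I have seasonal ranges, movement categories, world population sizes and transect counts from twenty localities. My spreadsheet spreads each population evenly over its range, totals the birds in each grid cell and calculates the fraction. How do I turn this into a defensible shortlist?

Best answer: Recalculate the fractions before you rank anything. Spreading a world population evenly can make a species dominate places where it barely occurs, and your shortlist would inherit that error. The simple fraction of species usually tracks the fraction of individuals at least as well, because omitting abundance causes bias only insofar as migrants are locally more or less numerous per species than other birds.

1. List each equal-area cell's species from winter ranges trimmed to their elevation limits, including those without population figures.
2. Divide the number of full migrant species by the total. Treat nomads and altitudinal migrants as separate categories.
3. Within each surveyed locality, use analysis of variance to see whether log abundance differs among categories.
4. Regress both versions, built from identical species, on the effort-corrected transect fractions. Retain your original only if R² and slope support it. This check matters because the approach has had little testing across regions.
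5. Average the cells within districts and rank them.

High fractions will probably be understated, and districts near the cutoff deserve a field visit.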